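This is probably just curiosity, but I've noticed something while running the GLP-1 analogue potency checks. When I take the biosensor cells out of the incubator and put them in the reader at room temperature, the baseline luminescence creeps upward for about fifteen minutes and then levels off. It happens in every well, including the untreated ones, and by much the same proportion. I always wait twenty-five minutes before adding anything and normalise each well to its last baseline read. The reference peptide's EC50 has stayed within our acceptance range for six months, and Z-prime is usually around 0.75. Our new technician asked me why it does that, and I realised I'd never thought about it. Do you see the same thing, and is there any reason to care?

That creep is normal for live-cell luminescent cAMP sensors, and with your routine there's no reason to worry about it.

It is most likely temperature. Firefly luciferase sensors such as GloSensor generally give more light at room temperature than at 37 °C, so the signal rises as the plate cools, and fifteen minutes is about right for that. If the luciferin goes in shortly before reading, its entry into the cells can contribute too. A similar proportional rise in every well, including the untreated ones, fits either explanation.

Your twenty-five minute wait gets you onto the plateau before dosing, and normalising to the last baseline read takes care of differences in starting brightness. Six months of in-range EC50s and a Z-prime of 0.75 show that this works.

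You could tell your technician, "The sensor gets brighter as the plate cools, so we let it settle before adding anything." If that reason isn't in the written method, add it beside the waiting time so nobody trims the step on a busy day.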